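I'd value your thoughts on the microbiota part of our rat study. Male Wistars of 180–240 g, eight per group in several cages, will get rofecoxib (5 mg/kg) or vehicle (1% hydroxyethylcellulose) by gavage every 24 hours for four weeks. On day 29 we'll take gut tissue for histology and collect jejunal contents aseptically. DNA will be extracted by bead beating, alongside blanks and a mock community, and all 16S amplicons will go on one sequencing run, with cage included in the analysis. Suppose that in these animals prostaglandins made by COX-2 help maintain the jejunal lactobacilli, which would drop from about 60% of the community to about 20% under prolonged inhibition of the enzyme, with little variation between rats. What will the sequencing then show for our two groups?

Let's ask what separates our groups besides COX-2 inhibition. Both get the same vehicle, gavage and sequencing run, and cage is accounted for, so we should first check that daily dosing really delivers prolonged inhibition. Could the enzyme recover overnight? To erase the effect, drug levels would have to be ineffective for much of each day, and the lactobacilli would have to rebound in that gap. Rofecoxib is potent, persists for hours in rats, and 5 mg/kg is a solid anti-inflammatory dose. Some recovery before the next gavage is possible, but it is unlikely to undo four weeks of repeated suppression.

Next, does measurement bias cancel? It does not cancel exactly, because extraction efficiency and 16S copy number weight each taxon differently. If we recovered lactobacilli only half as efficiently as everything else, 60% and 20% would read as about 43% and 11%. The gap would remain obvious, and bead beating and the mock community guard against a bias that large.

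So we should see lactobacilli at roughly 60% of reads in vehicle rats and roughly 20% in rofecoxib rats, with other taxa correspondingly taking a larger share. With little variation between animals, the groups should separate clearly across cages.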